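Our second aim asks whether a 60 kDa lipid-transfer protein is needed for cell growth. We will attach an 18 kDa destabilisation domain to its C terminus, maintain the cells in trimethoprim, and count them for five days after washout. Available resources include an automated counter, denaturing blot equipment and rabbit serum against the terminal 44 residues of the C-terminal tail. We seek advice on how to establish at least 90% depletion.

This aim rests on a negative reading, and the tool nearest to hand was developed for a different version of the target. Such tools can pass over unfamiliar versions without any sign of failure. Contaminant lists compiled mostly from bacteria, for example, let contaminating archaea through, so a groundwater DNA survey looks clean when it isn't.

Your serum was shaped by the free tail much as those lists were by bacteria, and the fusion may fall outside its coverage. You could then claim total depletion with none achieved, and take continued growth as proof that the protein is not needed.

Attaching a tag can eliminate binding by a polyclonal raised against the complete tail, even on a denaturing blot. Probably a few epitopes that need the free terminus dominate, though nobody can say in advance whether yours is such a serum. Please budget for an antibody against another region. Compare both on parental cells and on tagged cells with and without trimethoprim, requiring a band near 78 kDa in the stabilised sample. Calculate 1 − (washout/stabilised) from normalised signals in the linear range. Finally, dilute stabilised tagged lysate, rather than parental lysate, to confirm that a tenth of the starting fusion would be measurable.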